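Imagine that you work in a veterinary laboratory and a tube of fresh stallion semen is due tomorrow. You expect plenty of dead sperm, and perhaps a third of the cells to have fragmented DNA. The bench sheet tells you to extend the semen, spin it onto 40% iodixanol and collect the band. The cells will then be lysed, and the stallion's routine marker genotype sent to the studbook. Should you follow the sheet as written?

Start by asking what will be in that band. Nearly everything will be there, because good, dead and fragmented stallion sperm all float on 40% iodixanol. Only around four in a hundred slip through. The cushion catches sperm very well and does almost nothing to sort them.

When would that hurt you? It would hurt if someone wanted living sperm with less DNA damage. Then you would bring the semen to 30% iodixanol, place it between a 40% layer and a 20% layer, and collect the cells that rise to the underside of the 20%. Most damaged sperm go the other way. You pay for that improvement with nearly half your cells, or about four-fifths of them when the semen is highly fragmented.

Now look at where tomorrow's cells are going. They are going into lysis buffer, so that we can find out which alleles this horse carries. Each sperm has just one set of his chromosomes, but you are pooling millions, and a pool of dead sperm gives the same genotype as a pool of live ones. Routine markers are short, so the strand breaks detected by a fragmentation assay still leave plenty of template. Sorting would cost you material and time and give you the same answer.

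So here is your morning. Check the tube's identity against the paperwork, and dilute the gel-free semen with extender. Make the cushion from two parts 60% stock and one part isotonic buffer, and lay the semen over it. Spin for twenty minutes at 1,000 × g. Draw off the liquid above, lift out the entire sperm band, and wash the cells in buffer. Lyse them by your usual sperm protocol, including a reducing agent to open their tightly packed chromatin. Then purify the DNA and run the marker panel with its normal controls.

All this job requires of the spin is that it catch the sperm, so follow the sheet and use the plain cushion.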